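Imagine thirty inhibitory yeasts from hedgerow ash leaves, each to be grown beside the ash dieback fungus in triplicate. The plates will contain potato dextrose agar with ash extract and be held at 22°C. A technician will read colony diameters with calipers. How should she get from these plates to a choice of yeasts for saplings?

A colony's diameter records how far it has spread, whether or not its mycelium can still grow. The screen follows from that fact.

Let C be the diameter alone and T the diameter beside yeast, both read before controls meet the rim. The percentage of expansion lost is I = 100 × (C − T)/C. A non-antagonistic neighbor already gives about 15–30%, so I needs that control for comparison.

Yeasts that prevent regrowth and yeasts that permit it both give an I of roughly a third. No cutoff on I can therefore separate them, and a second measurement is required.

To obtain it, place equal pathogen plugs from every plate on fresh medium for two weeks. Then R = 100 × regrowth after coculture/regrowth of the untreated control. An R of zero records only absent growth, so a claim of death requires confirmation with washed, yeast-free mycelium.

The same yeast can give zero for one strain and a high R for another, so at least two strains are needed.

She should retain I and R for each strain, verify identity and safety, and test both killers and reversible inhibitors on saplings.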